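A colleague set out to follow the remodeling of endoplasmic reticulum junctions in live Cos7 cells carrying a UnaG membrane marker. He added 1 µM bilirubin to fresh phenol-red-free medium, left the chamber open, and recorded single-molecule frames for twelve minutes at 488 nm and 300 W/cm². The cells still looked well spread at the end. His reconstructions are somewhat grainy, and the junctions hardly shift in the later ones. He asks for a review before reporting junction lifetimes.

The lifetimes should wait until he repeats the recording with an oxygen scavenger. Prolonged light at this intensity freezes unprotected cells while leaving their outlines intact, so the stable junctions may be damage. Aerated medium also makes UnaG switch off about five times faster, leaving many events too dim to detect.

An open chamber seems sensible because switching depends on photo-oxidation. However, blinking persists with scavenger and bilirubin, and the buffer protects the cells, probably by reducing reactive oxygen species. He should proceed as follows.

1. Make phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. Glucose oxidase generates acid, so strong buffering matters.
2. Add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin at the last moment. Thiols, ascorbate and ultraviolet activation are unnecessary.
3. Record in a generous volume at 300 W/cm². Exposures above 150 ms should collect roughly 1,200 photons per event. Faster frames sacrifice precision, and one-second reconstructions need high-density analysis.
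4. Adjust density through bilirubin and light. Per second, k_on ≈ 0.12 × bilirubin in µM, and k_off ≈ 0.02 × intensity in W/cm². The fluorescent fraction, k_on/(k_on + k_off), is about 0.6% here. If spots overlap, reduce bilirubin first. Expect localization counts to fall by about half and then level off.
5. Confirm that photon counts are higher than without scavenger.
6. Return the cells to growth medium. Follow illuminated and unilluminated cells for several hours, checking internal movement alongside shape and viability staining.

In this buffer, he can expect Cos7 cells to survive more than three hours after up to 15 minutes at his intensity. That evidence is limited to one line under epi-illumination, so higher doses or longer follow-up need fresh validation. Survival does not establish normal physiology, and any oxygen-dependent remodeling could be altered.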